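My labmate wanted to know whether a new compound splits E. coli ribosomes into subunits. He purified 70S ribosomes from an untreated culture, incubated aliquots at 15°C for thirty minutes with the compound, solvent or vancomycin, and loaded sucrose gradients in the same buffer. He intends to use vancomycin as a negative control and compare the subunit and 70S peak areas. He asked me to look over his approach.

A gradient reflects everything that happened to the particles before loading, including events inside drug-treated cells. That is why an antibiotic with an unrelated target sometimes makes a poor negative control. Growing E. coli in vancomycin for around a doubling at 15°C can add material near 40S, tentatively attributed to lysis, which overlaps real large-subunit precursors. Such cultures call for early sampling, compositional analysis and a chase.

Here, however, the drugs met only purified ribosomes from untreated cells. There was no wall synthesis to inhibit, no cell to lyse and no ongoing ribosome production. Vancomycin is a reasonable negative control, and he can expect it to resemble solvent.

He should go ahead as planned. For each trace, he subtracts the baseline, integrates the peaks and calculates the dissociated fraction as (30S + 50S)/(30S + 50S + 70S). Magnesium, solvent concentration and ribosome input should match across tubes, since these can shift the balance themselves. A reproducible increase over solvent supports the conclusion that the compound promotes dissociation in that buffer. No labeling time course or maturation test is needed.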